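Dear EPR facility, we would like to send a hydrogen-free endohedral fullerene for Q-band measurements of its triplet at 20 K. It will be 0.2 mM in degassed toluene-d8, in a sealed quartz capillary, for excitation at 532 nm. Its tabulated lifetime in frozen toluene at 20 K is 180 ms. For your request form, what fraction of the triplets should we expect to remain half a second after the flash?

Your estimate involves transferring a long lifetime to a slightly different medium. A lifetime reflects losses within the molecule plus losses to whatever surrounds it, and the less the molecule loses unaided, the more the medium matters.

Here the whole decay runs at under six per second, so removing a solvent contribution of about one per second is substantial. The tabulated value predicts 6% remaining at half a second. That will be too low for your sample, and the excess could be mistaken for a second, longer-lived species.

Please enter roughly 12%, marked as provisional. Changing only the toluene to its deuterated form can extend this kind of triplet's life by about a third, to around 240 ms, and the chromophore needs no hydrogens for that to happen. The likely reason is weaker energy transfer to C–D vibrations, though the evidence is limited.

We suggest adding a lifetime measurement to the booking. We would flash every 2.5 s, step the echo delay out to 1.5 s, and fit the slow absorptive decay once the spin polarization has relaxed. We would then space flashes at least five measured lifetimes apart for your remaining experiments, and report the lifetime explicitly as a toluene-d8 value.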